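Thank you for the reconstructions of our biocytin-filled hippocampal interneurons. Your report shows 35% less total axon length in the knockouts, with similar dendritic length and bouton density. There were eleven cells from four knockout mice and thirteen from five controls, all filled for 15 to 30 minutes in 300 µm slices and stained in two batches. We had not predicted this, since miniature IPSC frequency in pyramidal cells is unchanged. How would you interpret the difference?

I would treat the difference as provisional, because recovered axon length depends heavily on filling and slicing. Similar dendrites don't exclude either problem, since they fill faster and usually span less tissue. I would check these possibilities in order.

1. Filling or staining may differ between groups. Plot length against fill time and batch, marking genotype. Axons that fade out suggest incomplete labeling, so compare only well-filled cells within each batch.

2. More axon may have been cut off in the knockouts. Compare soma depth and the number of branches ending at a slice surface, blind to genotype.

3. The samples may contain different interneuron subtypes. Classify cells by laminar targeting and firing pattern, then compare like with like.

4. One or two animals may drive the result. Plot the means for each mouse and use a mixed model, since you have only four versus five animals.

If the difference survives, it could well be real. Unchanged miniature IPSC frequency doesn't contradict it, because minis pool input from many interneuron types, and higher release probability could offset fewer boutons.

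To confirm it, fill one defined subtype for a fixed 30 minutes at matched depths, and stain both genotypes together. Counting that subtype's boutons in perfused tissue would give you an independent test, free of filling and truncation artifacts.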